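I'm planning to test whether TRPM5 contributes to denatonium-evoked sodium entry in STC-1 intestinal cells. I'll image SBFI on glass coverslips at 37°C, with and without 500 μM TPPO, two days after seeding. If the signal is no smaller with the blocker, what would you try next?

Your comparison trusts one inhibitor to touch one process. Related proteins often share drug sensitivities, and their responses then get pooled. In sea urchin embryos, slightly too much of the BMP signalling inhibitor Smad6 also suppresses Nodal signalling, probably through related machinery, exaggerating BMP's role.

Your error could run the opposite way and conceal TRPM5. In HGT-1 gastric cells, that TPPO dose alone raises the signal about as much as 3 mM caffeine and roughly doubles the response when combined, possibly through other channels. Yet TRPM5 knockdown removes most of caffeine's effect.

For STC-1 this is only a suspicion, so compare vehicle, denatonium, TPPO and both. Let qPCR-verified knockdown, against mock and non-targeting controls, decide involvement. Swapping drugs is unpromising, since nicotine can shift resting sodium and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum.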